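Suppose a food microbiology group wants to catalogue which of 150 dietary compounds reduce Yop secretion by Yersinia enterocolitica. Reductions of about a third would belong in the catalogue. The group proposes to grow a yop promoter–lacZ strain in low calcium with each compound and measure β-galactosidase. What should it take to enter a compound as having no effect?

Start with the path from compound to signal. β-Galactosidase records how much the promoter is used. A compound acting only on export can alter that number only if the export defect is passed back to transcription, presumably by regulatory feedback.

An unchanged signal therefore implies unchanged secretion only if every defect of interest gets passed back. In Y. pseudotuberculosis with a yopH reporter, that premise fails: secretion can drop by 30–50% with no detectable reporter response. The same may hold in Y. enterocolitica, and the catalogue depends on effects of just that size.

Next, consider confirming only the reporter hits. This removes false entries from the active list, but it cannot correct the inactive list, which nobody retests.

It follows that each entry needs a measurement of exported protein. Grow replicate low-calcium cultures with each compound or solvent, induce at 37 °C, and pellet the cells. Quantify several Yops in the supernatants, and calculate:

Inhibition = 1 − (treated Yop ÷ treated density) ÷ (control Yop ÷ control density).

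Set toxic compounds aside, and enter "no detectable effect" only when this value lies within replicate noise.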